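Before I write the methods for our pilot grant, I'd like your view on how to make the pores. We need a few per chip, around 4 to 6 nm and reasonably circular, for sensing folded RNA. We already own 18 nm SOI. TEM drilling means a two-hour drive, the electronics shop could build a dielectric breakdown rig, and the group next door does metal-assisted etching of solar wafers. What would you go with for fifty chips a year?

I would go with TEM drilling. Fifty chips is roughly five to eight day trips a year, and it is the only option that directly gives you a chosen number of round pores with an image of each.

Prepare suspended windows beforehand, since all three routes need them. Use a field-emission instrument at 200 to 300 kV, drill slightly undersize and widen with a spread beam. Plasma clean before drilling and wetting, and check conductance before use, because oxidation shifts the diameter. Budget about 30% extra chips.

Metal-assisted etching makes a good second aim, and becomes the better choice for hundreds of chips. Gold colloid can give pores around 5 nm in very thin SOI, though number and position are random. Ask your neighbors to try sparse 40 to 200 nm citrate gold for about 60 s in water, 49% HF and 30% peroxide at 160:320:1 by volume (about 20 mM peroxide). More peroxide can drive the gold sideways and cut slits, so check the shape on a test chip by SEM. A solar texturing recipe could destroy the film.

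Breakdown is best established for single pores in insulators, and leakage through silicon makes it harder to control. Name it as your fallback, using purchased 10 to 20 nm nitride windows.

Before committing to a few pores per chip, check that each will have its own fluid compartment and electrode. Otherwise their currents add, and you cannot tell which pore an RNA passed through.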